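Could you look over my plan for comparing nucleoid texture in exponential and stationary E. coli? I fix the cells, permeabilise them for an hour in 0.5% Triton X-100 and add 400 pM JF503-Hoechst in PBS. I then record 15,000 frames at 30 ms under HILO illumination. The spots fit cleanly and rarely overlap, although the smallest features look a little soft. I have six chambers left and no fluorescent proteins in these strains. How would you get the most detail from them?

The usual choice for PAINT is plain PBS, since binding provides the blinking and thiols might darken the dye, but with your probe that choice sacrifices photons. It shines more brightly in Tris with cysteamine (MEA), with little change in binding time. Expect localisation error to drop by roughly a third, as though you had doubled the signal.

On the day, mix 100 mM Tris, 100 mM MEA and 10 mM NaCl, and bring the finished mixture to pH 8.0. Skip the oxygen scavenger. Begin at your present probe concentration and move towards 800 pM only while spots remain separate.

Spend one chamber on verification. Film a field in PBS, wash at least three times, and film it in the new buffer with unchanged settings. Use unmerged localisations to compare photons per frame and NeNA precision. Confirm that events have not shortened and that their rate holds steady, then merge for the final images.

Use that buffer for both growth phases. The benefit belongs to the whole recipe, and MEA's own contribution is unproven.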